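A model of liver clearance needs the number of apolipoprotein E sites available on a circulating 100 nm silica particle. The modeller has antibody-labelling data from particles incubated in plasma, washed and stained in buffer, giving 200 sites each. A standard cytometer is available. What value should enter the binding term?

Saturated fluorescence is proportional to particles per event × retained epitopes × accessible fraction × probe brightness. Washing probably raises accessibility by removing loosely bound proteins.

To isolate that factor, compare background-subtracted plateaus in buffer and, unwashed, in 50% target-depleted plasma, verifying depletion. Hold concentration constant, with many particles per event, since singles are barely detectable. Confirm retention by staining plasma-exposed, washed particles, and brightness by reading prelabelled particles in plasma. Those factors then cancel.

Limited evidence suggests 5–20% of buffer fluorescence and, after calibration, 10–20 sites here. Receptor binding needs separate testing.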